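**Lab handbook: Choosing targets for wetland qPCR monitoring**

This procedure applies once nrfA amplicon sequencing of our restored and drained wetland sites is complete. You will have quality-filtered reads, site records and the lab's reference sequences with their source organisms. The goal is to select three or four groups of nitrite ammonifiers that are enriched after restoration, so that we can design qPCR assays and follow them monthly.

1. Assign each reference copy a clade using a protein tree, because nrfA ancestry conflicts with organismal taxonomy.
2. Prefix every rank, from `CladeX_Bacteria;` to `CladeX_Genus;`. Plain lineages scatter classifier votes, leaving potential targets pooled as unclassified Bacteria.
3. Cluster with OptiClust at 97%, since greedy clustering can conceal responders inside large OTUs.
4. Classify the representatives and choose enriched groups by clade plus supported taxon, because a genus alone may contain genes too divergent for one assay.
5. Confirm candidates on the tree before designing primers, since labels can be wrong.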